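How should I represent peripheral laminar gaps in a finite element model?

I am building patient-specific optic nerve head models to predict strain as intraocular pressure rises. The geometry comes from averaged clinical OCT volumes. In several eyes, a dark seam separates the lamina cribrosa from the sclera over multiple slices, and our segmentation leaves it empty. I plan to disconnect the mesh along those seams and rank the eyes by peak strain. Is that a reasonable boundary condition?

Verify each seam with polarization-independent OCT before disconnecting any nodes. Ordinary OCT sees only light matching its reference polarization. Scleral birefringence can therefore black out an attached insertion, even after averaging, across slices and en face, with no vessel overhead. Cutting the mesh there could create a strain concentration that drives your ranking.

1. Find out whether the scanner records two orthogonal channels, which is called polarization-diversity detection. A swept-source label does not tell you. If your exports are already polarization-independent, this concern is settled. If the scanner lacks the feature, obtain dense rescans on one that has it.
2. With reference power balanced across channels, use the complex signals E1 and E2 to compute two volumes. Volume A, |E1 + E2|², imitates conventional OCT. Volume B, |E1|² + |E2|², is free of this artifact.
3. Where shadows hide the lamina, convert both to attenuation using μ = ln(1 + I/S)/(2Δ). Here I is linear pixel intensity, S is the summed intensity below that pixel, and Δ is axial pixel spacing. This conversion alone leaves birefringence artifacts in place.
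4. Find your seam in A first, so you know you have the right slice.
5. Open that same slice in B. This is the deciding step. If tissue appears, keep the mesh attached. If the seam persists and shadowing is excluded, modeling a separation is supported. Confirm this on en face views of both volumes.

If you are limited to conventional scans, name the device and describe each seam as suggestive of a focal defect, with birefringence artifact not excluded. Tally marginal gaps apart from central holes, and rerun the models with some seams attached to see whether your ranking holds. A seam that changes with beam angle or device is suspect, but that test is unvalidated, and a stable seam may still be false.

False seams are probably a small minority. Their frequency is poorly known and may differ between instruments, so check individual eyes instead of discounting a fixed fraction.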